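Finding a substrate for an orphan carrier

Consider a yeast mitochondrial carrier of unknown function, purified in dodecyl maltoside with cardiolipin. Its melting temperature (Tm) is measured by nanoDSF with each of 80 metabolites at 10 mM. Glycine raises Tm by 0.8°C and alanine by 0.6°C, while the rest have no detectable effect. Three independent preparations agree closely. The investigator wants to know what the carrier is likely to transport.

Every measurement here comes from one protein. At only 10 mM, glycine and alanine can raise a carrier's Tm by roughly 0.5–1°C regardless of what it transports. Agreement between preparations shows only that the shifts are real. Similar compounds can share a nonspecific effect, and they may lead the ranking simply because the library lacks the true substrate.

Test both at 10 and 50 mM on the orphan and on the phosphate, ADP/ATP and dicarboxylate carriers, matching buffer, detergent and lipid. For each protein, calculate ΔTm = Tm(with compound) − Tm(without compound), estimating error from independent preparations. Compare proteins at each concentration.

If the unrelated carriers shift similarly, report no convincing candidate and broaden the library. If the orphan alone responds, or responds far more strongly, proceed to liposome transport assays, since some carriers do transport these amino acids.

This effect is known from few carriers, and its mechanism is unsettled. The comparison proteins reveal its size under your own conditions.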